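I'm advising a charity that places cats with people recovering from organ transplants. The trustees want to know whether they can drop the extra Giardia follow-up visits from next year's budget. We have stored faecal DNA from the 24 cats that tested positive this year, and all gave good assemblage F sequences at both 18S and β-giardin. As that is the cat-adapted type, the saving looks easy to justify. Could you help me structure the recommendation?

I would advise keeping the visits for now. The saving rests on these cats lacking assemblages A and B, which you have yet to establish. Genotyping PCRs can amplify F preferentially from a mixed infection, and B often escapes both of the assays you used, however good the sequences look.

First, tell the trustees that zoonotic status is currently undetermined for all 24.

Next, send every extract for glutamate dehydrogenase sequencing, which can bring out B in cats that appear to have only F. Expect many failed reactions, and budget for an assemblage-specific PCR as a backup. The supporting evidence is modest, so ask the laboratory to demonstrate detection of A and B in prepared mixtures with F.

Then count any confirmed A or B as carriage, even from one locus. Move a cat to "none detected" only if the demonstrated assays worked on its sample and found neither.

Finally, base the recommendation on the minimum number of carriers and the number still undetermined, explaining that carriage indicates possible exposure without proving that adopters become infected.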